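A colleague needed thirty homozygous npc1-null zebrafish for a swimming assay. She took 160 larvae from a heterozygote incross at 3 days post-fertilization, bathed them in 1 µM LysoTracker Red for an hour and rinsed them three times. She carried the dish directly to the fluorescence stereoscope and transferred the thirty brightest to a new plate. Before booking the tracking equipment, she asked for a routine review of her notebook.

The staining was sound, but the selection came two hours too soon. Fresh from the dye, mutants outshine their siblings by so little that ordinary variation can reverse the order. Since three quarters of the clutch are siblings, her plate probably contains a mixture, which would dilute any swimming defect. Her rinses cleared the bath without giving normal tissue time to lose its stain.

She should repeat the work on a new clutch of the same age, with known wild types alongside. After the final rinse, both dishes should spend two hours in dye-free egg water, dark and at 28.5°C. She can then anesthetize small groups in 0.16 mg/ml tricaine and inspect the olfactory placodes in front of the eyes. Provided the wild types have gone dim, she should keep the larvae whose placodes still shine, probably about a quarter. Controls that remain bright call for a water change and further waiting.

Nearly all her picks should then be mutants, although validation is sparse and she should confirm this by genotyping a sample.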